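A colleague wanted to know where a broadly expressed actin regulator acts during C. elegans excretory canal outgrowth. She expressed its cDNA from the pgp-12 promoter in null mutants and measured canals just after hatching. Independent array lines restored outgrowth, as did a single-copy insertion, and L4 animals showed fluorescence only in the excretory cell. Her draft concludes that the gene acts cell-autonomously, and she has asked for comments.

The conclusion goes beyond the evidence. Canals measured at hatching grew in the embryo, when pgp-12 reporters are also expressed in other tissues. Those tissues could supply the rescue. L4 images miss that period, and all her lines share the promoter. Switching to glt-3 would raise the same problem. The extra expression is a qualitative observation, with no demonstrated false rescue, so she should test her own construct.

1. Define when the gene must act, including the stages before hatching.
2. Image a reporter for the exact fragment in whole embryos across that window, ideally at matching copy number. This check matters most.
3. If other cells express it, switch to the 785 bp upstream of the T28H11.8 start codon. Its expression has been detected only in the excretory cell, from the threefold embryo onward.
4. Check onset against reporter images and single-cell RNA data. T28H11.8 starts several hours after the cell is born and may miss lumen initiation, making failed rescue or residual lumen after depletion ambiguous.
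5. Repeat the rescue with the validated driver to test sufficiency. To test necessity, tag the endogenous protein with ZF1 and express ZIF-1 from that driver, which removes maternal protein too.
6. Compare hatching with and without the tag, because endogenous ZIF-1 degrades tagged proteins in early embryonic somatic cells. If the protein is needed then, use the viable zif-1(gk117) background.
7. Confirm that the protein disappears from the excretory cell but remains in its neighbors. Driver-only animals should have normal canals, and tag-only, no-driver animals should hatch and have normal canals. Place the tagged allele over a null, where a worse depletion phenotype suggests incomplete removal.

For now, the draft should read, "Rescue is consistent with action in the excretory cell, although a contribution from other embryonic tissues cannot be excluded."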